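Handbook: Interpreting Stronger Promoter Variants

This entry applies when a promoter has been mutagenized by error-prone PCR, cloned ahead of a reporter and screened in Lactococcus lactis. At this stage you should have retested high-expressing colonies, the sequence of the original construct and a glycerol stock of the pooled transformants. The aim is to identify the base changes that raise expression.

1. Spread the pooled stock on plasmid-maintenance plates and pick four colonies without checking their signal. These represent what entered the screen.

2. Sequence them with your hits. This is the essential comparison, because a minor species in the original DNA can become predominant during library preparation. The construct's sequence will give no warning.

3. Record every base change and score duplicate hits once, since copies provide no independent evidence.

4. Label changes seen in both sets as suspected background. Even a change present in all hits, with different neighbors in each, may simply reflect descent from one molecule.

5. Add random colonies before asserting enrichment. The chance that n colonies reveal a variant of frequency f is 1 − (1 − f)^n, so four detect a 20% variant only 59% of the time.

6. Rank the other changes, putting clustered ones first, because they may mark a regulatory element.

7. Rebuild candidates and shared changes individually in a pure, verified construct, and compare expression with it in fresh cells. Combine unsuccessful candidates with the shared change, because background can still influence function.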